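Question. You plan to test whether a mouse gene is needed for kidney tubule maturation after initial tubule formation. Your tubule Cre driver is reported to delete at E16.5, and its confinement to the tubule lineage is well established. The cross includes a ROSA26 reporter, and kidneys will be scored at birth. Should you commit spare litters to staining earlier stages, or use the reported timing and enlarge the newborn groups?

Model answer. Deletion in the wrong tissue is the familiar worry, but this driver's specificity is established.

The claim depends instead on a gene remaining intact until a date supplied by others. Reported dates cap how late an event began and leave open how early, because they reflect the stages inspected and the assay used. If this driver acts sooner, a fault in tubule formation could be credited to maturation, however many newborns are scored.

Stain the earlier stages. The Sertoli driver AMH-Cre shows why: although cited at E14–15, it can activate a reporter in essentially all Sertoli cells by E12.5, with the target protein lost about a day later. Its onset can be documented only by sampling before E12.5. Results vary between laboratories, and for a kidney driver this is just grounds for checking. Begin at E14.5 and work backwards until the lineage is unlabeled. Score the reporter and target protein separately, report each change as an interval, and claim a maturation role only if the protein lasts through initial tubule formation.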